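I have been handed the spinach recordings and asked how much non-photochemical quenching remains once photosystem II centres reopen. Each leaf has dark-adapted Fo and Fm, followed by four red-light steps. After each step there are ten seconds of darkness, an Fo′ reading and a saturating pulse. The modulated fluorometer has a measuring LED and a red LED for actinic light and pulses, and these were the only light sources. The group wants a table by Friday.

My answer will rest on a small gap between Fo and Fo′, so I need both to have been excited equally. That can fail when Fo′ is read under a built-in far-red source, which may strengthen the measuring beam and make quenching look weaker. This rig has no far-red, though, and both values were read in darkness. There is no far-red gain to calibrate, so I will do the ordinary calculation.

First I will subtract a constant photosystem I background from everything, trying values around 30% of Fo because I have no measurement of it. Then I will tabulate NPQopen = (Fo/Fo′ − 1) × Fm/Fo beside NPQclosed = Fm/Fm′ − 1, using the recorded Fo′.

Reopening in darkness can be incomplete, so I will look at whether each trace had finished falling. As my usual consistency check, I will take F′ just before each pulse and fit Fm/F′ − 1 against NPQclosed, leaf by leaf. The slope should resemble the open-to-closed ratio in my table.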